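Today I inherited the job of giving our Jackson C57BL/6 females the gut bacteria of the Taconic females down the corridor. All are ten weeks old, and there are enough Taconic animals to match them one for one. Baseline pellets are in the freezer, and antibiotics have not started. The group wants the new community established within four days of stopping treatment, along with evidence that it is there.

The standard move is to gavage stool and watch total 16S copies recover, but gavage needs about a week, and copies rebound in roughly four days even with no transfer. I would miss the deadline while believing I had met it. Caecal material would be no quicker.

Sharing a cage should make recipients donor-like in about a day, possibly because they keep eating fresh droppings. So mine get seven days of water containing 1 g/L ampicillin, 1 g/L neomycin and 0.5 g/L vancomycin, followed by a day without drugs. Each then spends two weeks with her own untreated donor in a fresh cage with autoclaved bedding, food and water.

For evidence, I will sequence pellets after one day, after three days and weekly. I want nearly the donors' number of Taconic-specific variants, few Jackson-specific ones, and unweighted UniFrac placing recipients nearer untreated Taconic than untreated Jackson controls. An antibiotics-only group will show what regrowth alone produces.

Success would not validate the opposite direction. Gavage can fail one way, and I would pilot that even with shared cages.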